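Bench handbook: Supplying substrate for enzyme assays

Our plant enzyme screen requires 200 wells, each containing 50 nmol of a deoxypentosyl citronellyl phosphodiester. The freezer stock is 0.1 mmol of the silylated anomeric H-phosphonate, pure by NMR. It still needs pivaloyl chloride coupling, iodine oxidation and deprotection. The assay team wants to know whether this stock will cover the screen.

1. Exclude pyridine throughout, because it can displace anomeric phosphorus and divert substantial sugar into an N-glycosyl pyridinium salt.
2. Couple in hindered 2,6-lutidine with five equivalents of citronellol and 2.5–4.5 of pivaloyl chloride. Track completion by ³¹P NMR, as this takes about a day.
3. Add iodine (1.5 equivalents) in 50:1 lutidine/water for an hour at 0 °C, since oxidation also risks displacement.
4. Budget 25% for terpenols, against roughly 40% for simple alcohols. That provides 25 µmol before deprotection, and the screen needs 10.
5. Confirm on a small portion, because other sugars may behave differently.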